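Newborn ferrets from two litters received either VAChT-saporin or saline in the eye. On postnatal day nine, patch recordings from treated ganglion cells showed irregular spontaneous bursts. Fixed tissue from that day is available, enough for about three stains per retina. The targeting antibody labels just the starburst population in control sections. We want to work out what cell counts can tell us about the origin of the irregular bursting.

A cell count after treatment arises from three things: how many cells would normally be present, what fraction survived, and what fraction of the survivors the stain detects. Call these N, s and d. For any one class, control density is C = N × d, and treated density is T = N × s × d′, where d′ is detection after treatment.

First, N must cancel. Density varies with age and retinal position, so sample both groups at the recording age and at equal eccentricity. If detection is unchanged, s = T/C, and loss is L = 1 − T/C. Use cells per millimeter, with one value per animal.

Second, and most importantly, every class has its own s, set by uptake and vulnerability in the living retina. Antibody binding after fixation does not determine it, and neither does the survival of another class. Horizontal cell survival can be as low as starburst survival while most ganglion cells persist and photoreceptors appear normal. We therefore need vertical sections, which expose all layers.

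Third, an unstained class has d = 0 and yields no information. Spend the three stains on ChAT for starburst cells, Brn3a for ganglion cells, and calretinin, which in ferret reveals both horizontal cell types and some ganglion cells. Counterstain with DAPI to measure thickness.

Fourth, pooled loss is an average weighted by abundance, so sparse classes barely affect it. Tally classes individually by shape and position, seeking horizontal cells in the outermost inner nuclear layer.

Fifth, T/C really equals s × d′/d, so fading expression imitates death. Verify a surprising loss with another marker, such as calbindin for A-type horizontal cells.

Finally, compare each L, including its uncertainty, with the starburst value. A nonsignificant difference from controls does not establish s = 1. Collateral loss is too little studied to predict for a new preparation. If it is substantial, the bursting reflects a mixed lesion, and isolating the starburst contribution takes an independent, more selective manipulation.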